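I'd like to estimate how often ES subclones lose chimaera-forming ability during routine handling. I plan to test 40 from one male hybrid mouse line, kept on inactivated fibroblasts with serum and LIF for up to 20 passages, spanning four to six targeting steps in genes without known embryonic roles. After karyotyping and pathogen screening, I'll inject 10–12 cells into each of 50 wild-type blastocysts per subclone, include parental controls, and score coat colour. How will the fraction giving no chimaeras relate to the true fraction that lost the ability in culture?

These subclones carry four to six rounds of engineered changes as well as their culture history, so a failure could in principle come from the mutations. For that to inflate your estimate, though, a mutation would have to exclude the cells from the embryo or coat, or kill the chimaeras outright. That is unlikely for genes without known embryonic roles, and the wild-type host supports mutant cells well. Even cells carrying embryonic-lethal mutations often make good chimaeras.

The fraction giving no chimaeras should therefore closely match the fraction that lost the ability in culture. Fifty blastocysts should yield roughly 15–25 pups, and if a competent subclone makes even 30% of them chimaeric, the chance of seeing none is below 1%. Your parental controls will reveal poor injection sessions. The figure applies to the subclones you inject, so report any rejected on karyotype alongside it. Its precision is set mainly by having 40 subclones: ten failures would mean 25%, with a 95% interval of roughly 13–41%.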